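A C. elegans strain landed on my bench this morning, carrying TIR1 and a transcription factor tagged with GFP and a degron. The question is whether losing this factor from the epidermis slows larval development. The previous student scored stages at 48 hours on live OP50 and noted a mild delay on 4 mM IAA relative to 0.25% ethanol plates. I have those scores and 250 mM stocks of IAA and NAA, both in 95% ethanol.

A mild delay could reflect scarce food, because 4 mM IAA restricts the lawn. I should not expect our NAA to fix that. Both ethanol-dissolved acids support less growth than the potassium salt, K-NAA, in water, so form and solvent belong in my design even where the active ion is unchanged.

Above all, I will pilot developmental timing on both K-NAA and IAA, with solvent controls and untagged worms. A target can cause arrest on one and allow development on the other, for unknown reasons. Neither is always the better choice, so a weak result on one settles little.

I will dissolve K-NAA in water at 250 mM, keep it at 4°C, and add it to agar cooled to about 50°C. Each liter takes 4 mL for 1 mM or 16 mL for 4 mM. Its control is plain agar.

I will begin at 1 mM, image at 0, 30, 60 and 120 minutes, and go higher only if too much protein remains.

For IAA, final ethanol equals stock ethanol percentage times final auxin concentration divided by stock concentration. My controls therefore need 0.38% at 1 mM or 1.52% at 4 mM. The old ones had about a sixth of the right amount.

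Before adding larvae, I will compare identically seeded plain, ethanol-only and auxin plates, including K-NAA with matched ethanol. The lawn evidence is sparse and does not say whether acid, ethanol or both are responsible. Unequal lawns mean lowering the dose, moving to K-NAA or giving equal portions of concentrated bacteria.

Finally, I will divide background-subtracted epidermal fluorescence by the untreated mean, avoiding whole-worm measurements because gut autofluorescence can mask depletion. I will also image untreated animals with and without TIR1, which alone can remove anything from no detectable protein to about half, or more with the mIAA7 degron.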